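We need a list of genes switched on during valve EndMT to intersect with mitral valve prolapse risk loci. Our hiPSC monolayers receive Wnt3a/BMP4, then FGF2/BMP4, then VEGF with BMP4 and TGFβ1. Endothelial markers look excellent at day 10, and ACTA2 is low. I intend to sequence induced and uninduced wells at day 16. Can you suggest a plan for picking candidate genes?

Secure the comparator before paying for libraries. Despite excellent early markers, cells specified your way can become transcriptionally similar to induced cells with no induction. Genes rising in both arms would drop off your list, taking good candidates with them.

1. Unless endpoint stability is already documented, rederive using VEGF as the sole specification factor. Replate on day 4 (Matrigel, 100,000 cells/cm², 10 µM Y27632 for one day), supplying E6 with 100 ng/mL VEGF-165 every other day.
2. Between days 10 and 16, maintain that full concentration in controls. Substitute FGF2 at 100 ng/mL and TGFβ1 at 50 ng/mL in the induced arm.
3. Confirm that day-16 controls retain PECAM1 and nuclear NFATC1. Don't skip this, as the approach rests on one line and other groups' experience varies.
4. Sequence day-10 cells as well as both final arms, using independent differentiations. Controls should cluster with day 10, away from induced samples.
5. Only then intersect the upregulated genes with your loci. Validate favorites in valve tissue, because these cells are less mature than adult endothelium.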